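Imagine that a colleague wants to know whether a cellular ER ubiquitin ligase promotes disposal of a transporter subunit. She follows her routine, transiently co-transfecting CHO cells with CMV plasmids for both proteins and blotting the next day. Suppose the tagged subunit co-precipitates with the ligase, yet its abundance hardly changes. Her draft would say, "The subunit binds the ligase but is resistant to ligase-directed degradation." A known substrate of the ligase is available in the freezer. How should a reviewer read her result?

The result would support binding, but she should retest with less subunit before claiming resistance. With the viral effector US11 in HeLa cells, CMV-driven MHC class I can be bound yet largely stable, although it is degraded at lower expression. The surplus may overwhelm the degradation machinery or simply outnumber the effector. That evidence is qualitative and comes from another system, so for her ligase in CHO cells it is a risk to check as follows.

1. Dilute the substrate plasmid, which is the step that matters most. Use the routine dose, one-fifth and one-twentieth, each with and without a constant ligase dose. Top up with promoterless DNA so that all wells receive the same total. Run the known substrate in parallel.

2. Measure the proportion lost at each dose. Divide the subunit signal with ligase by that without it, and do the same for an unrelated protein carrying the same tag. Corrected loss is 1 − (subunit ratio ÷ unrelated protein ratio). If this grows with dilution, high expression was masking the response.

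3. If there is masking, continue at the lowest level that can be measured reliably. Less plasmid or a weaker promoter can serve, provided she verifies that expression falls in her cells.

4. Check expression per cell, for example by staining the tag for flow cytometry. A fainter band could merely mean that fewer cells received the plasmid.

5. Follow turnover by pulse-chase, with and without ligase. A 30-minute label with chases of 0 and 45 minutes is a starting point, though her protein may need longer.

She can write "resistant" if loss remains weak after expression per cell has fallen, the known substrate is degraded, and the chase reveals no ligase-dependent turnover. Until then, she should report the binding and remove the resistance claim.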